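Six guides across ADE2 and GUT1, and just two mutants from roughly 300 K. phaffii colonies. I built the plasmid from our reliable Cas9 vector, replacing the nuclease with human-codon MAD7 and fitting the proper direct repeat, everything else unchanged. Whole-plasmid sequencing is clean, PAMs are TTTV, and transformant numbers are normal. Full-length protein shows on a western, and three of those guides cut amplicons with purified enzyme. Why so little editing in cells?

My best bet is the nuclear localisation signal. Your Cas9 vector probably uses SV40, which often leaves human-codon MAD7 nearly inactive in K. phaffii. Your western and cleavage assay don't test nuclear import.

Replace it, or add one if it left with Cas9, by fusing the K. phaffii Set7 signal in frame at the C terminus. Nucleoplasmin is usually no better than SV40. The best signal depends on the coding sequence and may vary between vectors, so test the swap. Even with Set7, human codon versions can differ severalfold.

Next, the inherited guide cassette may not make usable crRNA. Check the map for leftover Cas9 scaffold, and that the repeat precedes the spacer. Many Pichia vectors also use a hammerhead ribozyme whose first six bases must pair with the start of the guide RNA, which is now the repeat. Rematch that arm, remove any scaffold and keep the HDV ribozyme. In parallel, try a spacer of about 21 nt between two full repeats, letting MAD7 process it.

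Third, MAD7 may cut slowly at yeast temperatures. Repeat your amplicon assay at 30 °C, and give transformants another two or three days under selection before replating.

To separate these, take one validated ADE2 guide and compare the current plasmid with the Set7 signal, a rebuilt cassette, and both. Include Cas9 as a control and score red colonies on low adenine. Sequence a few white ones too, because MAD7 cuts far from its PAM and small indels can be in frame.

If all remain poor, copy a validated MAD7 coding sequence and its signal exactly, without vendor reoptimisation, try a published K. phaffii Cas12a or MAD7 vector intact, or return to Cas9.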